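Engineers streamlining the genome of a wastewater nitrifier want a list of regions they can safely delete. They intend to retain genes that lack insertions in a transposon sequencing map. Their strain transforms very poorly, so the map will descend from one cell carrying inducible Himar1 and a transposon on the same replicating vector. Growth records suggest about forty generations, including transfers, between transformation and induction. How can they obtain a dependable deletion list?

Work backwards from an empty gene. If a dispensable gene holds a fraction f of usable target sites, and M independent insertions land roughly evenly, it is missed with probability about exp(−fM). A small M therefore makes dispensable genes look essential.

M is proportional to the induced transposition frequency multiplied by the number of intact donors. If background transposition eliminates a fraction p of donors each generation, their relative yield here is (1 − p)^40. For illustration, p = 0.01 leaves about two thirds, whereas p = 0.15 leaves under one five-hundredth. An enzyme two or three times as active cannot repay that difference.

It follows that the engineers need the highest activity compatible with forty generations of carriage. C9 is the first candidate when short growth on a temperature-sensitive vector will do. If C9 transformants are unobtainable or wane, as can happen in Chlamydia, they should use E137K behind both an inducible promoter and a riboswitch.

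Since p is unknown here, they must compare candidates with empty vector under selection for at least forty generations. They should then pool inductions until deeply sequenced unique chromosomal junctions plateau before choosing deletions.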